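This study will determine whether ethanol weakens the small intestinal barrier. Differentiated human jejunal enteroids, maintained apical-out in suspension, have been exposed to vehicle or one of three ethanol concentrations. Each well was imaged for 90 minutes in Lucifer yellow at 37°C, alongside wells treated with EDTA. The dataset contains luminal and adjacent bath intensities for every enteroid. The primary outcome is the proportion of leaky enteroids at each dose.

We will score dye exclusion as usual. Brightness can mislead in differentiated basal-out enteroids, where apical pumps, probably BCRP, concentrate Lucifer yellow inside sealed lumens. Our cultures are apical-out, so pumping is directed toward the bath and luminal filling indicates leakage.

We will divide luminal by bath intensity, set a cutoff between the vehicle and EDTA populations, and report the proportion above it per well at each dose. Because findings on dye handling differ between laboratories, we will verify that vehicle lumens stayed dark and EDTA-treated lumens filled.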